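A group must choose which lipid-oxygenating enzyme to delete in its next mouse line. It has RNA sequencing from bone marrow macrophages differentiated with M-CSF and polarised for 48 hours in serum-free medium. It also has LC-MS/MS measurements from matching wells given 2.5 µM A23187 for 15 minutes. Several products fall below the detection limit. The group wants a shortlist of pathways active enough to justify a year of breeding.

The telling detail is brief ionophore treatment of mouse marrow-derived cells, where it can be a weak trigger. Roughly,

measured amount = baseline + capacity × fraction engaged by the stimulus.

When that fraction is small, even a capable pathway falls below detection and drops off the shortlist. Rescaling cannot recover it, so the fraction must be raised experimentally. Sterile-filtered Staphylococcus aureus-conditioned medium usually draws out substantially more cyclooxygenase and 5-, 12- and 15-lipoxygenase products.

Therefore, remeasure using 15 µL of one ready-made batch in 1.5 mL PBS with 1 mM calcium chloride, for 3 hours at 37 °C. Estimate baseline with 1% uninoculated broth, and background with cell-free stimulus. Quench supernatants in 3 mL ice-cold methanol containing deuterated standards. After over 2 hours at −20 °C, centrifuge, acidify and extract on C18. Then calculate

induction = (stimulated amount/protein) ÷ (broth amount/protein).

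Shortlist clearly induced pathways, consulting the transcripts, since Alox12 and Alox15 may be undetectable even after IL-4.

This stimulus preference rests on sparse, mixed evidence and may partly reflect duration. Verify induction and viability locally before breeding.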